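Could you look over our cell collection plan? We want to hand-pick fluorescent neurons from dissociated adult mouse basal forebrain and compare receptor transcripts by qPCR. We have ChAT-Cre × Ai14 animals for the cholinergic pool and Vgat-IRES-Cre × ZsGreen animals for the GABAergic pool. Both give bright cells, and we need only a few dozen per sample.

The usual approach is to trust both crosses, but they preserve developmental Cre activity, and the Vgat cross can mark most cholinergic neurons in this area. Their transcripts would enter your GABAergic pool. Borrow the patching protocol: give adult Vgat-IRES-Cre mice about 30 nl of Cre-dependent fluorophore AAV and collect four weeks later, checking spare brains by Vgat in situ hybridization. Keep your ChAT cross, which typically labels cholinergic cells as selectively as virus does. Experience differs among labs and mice, so confirm whichever you use by ChAT immunostaining.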